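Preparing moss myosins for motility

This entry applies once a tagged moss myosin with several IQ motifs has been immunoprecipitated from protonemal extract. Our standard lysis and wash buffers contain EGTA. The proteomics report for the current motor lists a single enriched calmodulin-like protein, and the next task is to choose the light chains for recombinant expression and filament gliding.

The usual choice is to give every motif the enriched protein. However, washing selects for slow dissociation, so calmodulin itself can vanish even when the working motor carries it on most sites in EGTA.

1. Repeat the capture in 1 mM calcium alongside 1 mM EGTA, with controls lacking the motifs. Calcium may retain calmodulin that otherwise escapes.
2. Coexpress both proteins with the heavy chain and purify with free calmodulin, because purification also removes loose partners.
3. Titrate each into EGTA gliding assays, alone and combined, covering 0–10 µM calmodulin. Fit v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is unsupplemented speed, vmax is the plateau, and EC50 gives half the gain. A rise suggests empty sites.
4. If the enriched protein slows the calmodulin-supplemented motor, provide it through coexpression only and keep calmodulin saturating. The excess probably takes calmodulin's places.
5. Keep motility buffers calcium-free, since calcium can slow myosins despite improving recovery.

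The evidence for this pattern is narrow, so let each motor's titrations decide.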